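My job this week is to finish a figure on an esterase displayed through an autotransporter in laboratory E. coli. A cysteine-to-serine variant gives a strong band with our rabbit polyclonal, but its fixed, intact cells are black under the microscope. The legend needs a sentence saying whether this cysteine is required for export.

Most people would write "required", trusting a polyclonal to find anything outside. But one substitution can apparently refold an exported, active passenger enough to hide its epitopes, while denatured protein still blots normally. Evidence is limited, so I'll check directly. I'll give intact, unfixed cells enough proteinase K to strip wild type while sparing a protease-sensitive periplasmic control, then blot beside untreated cells. If the variant's band disappears, it was exported. Before writing "required", I need digestion only after permeabilization, no surface staining of an added tag, and no release.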